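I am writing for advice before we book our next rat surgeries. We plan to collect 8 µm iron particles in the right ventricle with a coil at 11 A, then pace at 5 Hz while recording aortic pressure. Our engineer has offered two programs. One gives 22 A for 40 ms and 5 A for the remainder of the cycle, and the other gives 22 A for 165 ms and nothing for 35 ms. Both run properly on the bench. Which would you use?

I would use neither, because both will retain iron while producing hardly any paced beats. The particles seem to need a long, complete release so that each pulse can drive them into the wall anew. Once collection is finished, give 22 A for 40 ms and nothing for 160 ms, checking that both current and field disappear. Some iron will escape, and capture will last only seconds. Evidence on the best timing is sparse, but you can test this by switching from either failing program without reinjecting and looking for synchronized pressure beats.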